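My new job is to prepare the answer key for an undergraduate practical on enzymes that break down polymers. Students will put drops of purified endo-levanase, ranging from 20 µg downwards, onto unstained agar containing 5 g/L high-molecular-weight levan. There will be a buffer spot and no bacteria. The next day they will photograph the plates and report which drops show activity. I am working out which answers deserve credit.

Above all, I must accept increased cloudiness as possible activity. Partly cut levan can make agar more turbid even without cells, so a key requiring clearing could penalise correct observations. Concentrated drops may clear centrally inside a hazy ring, while weaker ones might only cloud. The clearing dose is unknown, so I will rehearse with our materials. I will melt plugs from each appearance at 100°C and run thin-layer chromatography beside sugar standards, untouched agar and the buffer spot. Any appearance yielding an oligosaccharide ladder missing from those agar controls earns credit.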